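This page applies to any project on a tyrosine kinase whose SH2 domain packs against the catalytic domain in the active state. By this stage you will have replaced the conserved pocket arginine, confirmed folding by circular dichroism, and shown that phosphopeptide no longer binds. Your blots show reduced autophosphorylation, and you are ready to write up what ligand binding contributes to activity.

1. List the active-state interface residues. The mutation may disturb them locally, which circular dichroism would miss.
2. Collect matched, ligand-free ¹H-¹⁵N HSQC spectra of wild-type and mutant domains, so binding cannot explain any difference.
3. Calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²] per residue, since good dispersion shows only folding. Flag vanished peaks and shifts about two standard deviations above background.
4. Compare the flags with your list. Overlap makes the mutant potentially confounded, so report only that activity needs an intact pocket. Pocket-only changes support attributing the loss to binding.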